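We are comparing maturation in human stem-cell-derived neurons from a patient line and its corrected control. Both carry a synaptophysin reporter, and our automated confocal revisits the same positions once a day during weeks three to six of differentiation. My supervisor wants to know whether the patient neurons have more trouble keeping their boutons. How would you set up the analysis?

Linking boutons across days risks making a more mobile line look less able to keep them. Developing puncta shift, divide and join within minutes, large ones included, so apparent turnover runs high despite size cutoffs, probably most in younger neurons.

From your daily images, compare only net changes in puncta per fixed volume. To follow single boutons, add half-hour recordings at two stacks per minute for both lines at each age. I am extrapolating from sparse mouse evidence, so score movement, splitting and merging in those recordings to check your cells.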